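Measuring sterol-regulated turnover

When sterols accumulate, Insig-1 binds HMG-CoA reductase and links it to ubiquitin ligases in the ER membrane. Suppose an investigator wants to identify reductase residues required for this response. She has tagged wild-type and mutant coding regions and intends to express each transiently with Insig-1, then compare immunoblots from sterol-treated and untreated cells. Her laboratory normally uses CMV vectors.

The first design decision is how much reductase to make. Insig-1 depends on endogenous ubiquitination and extraction factors. If CMV-driven reductase exceeds their capacity, even wild-type protein may appear stable, however plentiful Insig-1 is.

Give reductase a moderate promoter, such as SFFV U3, and verify expression in the chosen line. Insig-1 may retain CMV. Holding total DNA constant, test roughly 50 to 500 ng of reductase plasmid per well of a six-well plate and adopt the lowest quantifiable level. Only afterwards select an Insig-1 dose that permits a sterol response while preserving the untreated signal.

The fraction remaining equals the treated/untreated ratio for reductase divided by that for an unrelated protein sharing its tag and vector. Run wild type beside every mutant, and verify turnover by chase.

Saturation is an inference from qualitative work on another substrate family, and some systems handle CMV expression well. To decide, reduce reductase expression until the fraction remaining no longer declines. A design already on this plateau needs no change.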